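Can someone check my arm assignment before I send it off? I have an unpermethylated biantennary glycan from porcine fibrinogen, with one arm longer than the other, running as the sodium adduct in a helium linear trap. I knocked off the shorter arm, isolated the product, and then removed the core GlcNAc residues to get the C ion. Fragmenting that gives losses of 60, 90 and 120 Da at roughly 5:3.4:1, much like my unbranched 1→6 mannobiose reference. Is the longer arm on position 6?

Yes, assign it to position 6 using the reference you have. That comparison misleads when the final preparative cleavage takes the 3-arm off a 3,6-branched mannose. Pure 1→6 then gives about 4:6:1, and the leading 90 Da loss can be mistaken for 1→3, which really requires fivefold dominance over both other losses. You removed the core last, so the ordinary 5:3.5:1 pattern applies, and your spectrum fits it without adjustment. Report the longer 6-arm, bearing in mind that these ratios are too loose to rule out a minor isomer.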